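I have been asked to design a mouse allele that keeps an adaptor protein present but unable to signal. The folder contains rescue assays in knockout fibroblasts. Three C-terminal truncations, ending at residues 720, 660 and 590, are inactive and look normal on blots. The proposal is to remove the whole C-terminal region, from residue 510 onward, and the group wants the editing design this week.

The protein we would put into the mouse has never been tested. I cannot assume that it is dead because smaller deletions were. Those all left a stump of the region, which might misfold or inhibit the rest while giving a normal band. Our allele would remove the stump and could signal again.

So I need the fibroblast experiment first. I will check the boundary against conservation and predicted structure, then make the exact proposed protein and versions ending a little to either side. I will include the C-terminal region alone as well. Signaling will be expressed relative to wild type, with enough replication to tell a weak response from empty vector. Odd localization will not excuse any construct from the assay, and I will verify positives in independently derived lines.

If signaling comes back, this allele is unsuitable, and I will explore short alanine substitutions at conserved sites in the full-length adaptor. If the complete deletions are abundant and silent, I can proceed, although I will still need to verify the defect in the animal.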